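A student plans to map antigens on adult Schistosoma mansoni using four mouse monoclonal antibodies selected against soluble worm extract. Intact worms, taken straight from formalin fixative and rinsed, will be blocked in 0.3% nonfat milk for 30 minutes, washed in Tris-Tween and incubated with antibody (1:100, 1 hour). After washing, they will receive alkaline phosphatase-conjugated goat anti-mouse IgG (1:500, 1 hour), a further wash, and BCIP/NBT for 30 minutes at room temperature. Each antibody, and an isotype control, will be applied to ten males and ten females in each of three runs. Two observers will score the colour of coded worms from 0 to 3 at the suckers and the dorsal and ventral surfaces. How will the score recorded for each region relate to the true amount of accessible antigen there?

I start by asking what can turn BCIP/NBT purple on a whole worm. The conjugate can, but the adult schistosome tegument is also rich in its own alkaline phosphatase, a standard marker of its surface membranes. Nothing in this procedure inactivates it. Formalin reduces the activity, but alkaline phosphatase often survives aldehyde fixation well enough for histochemistry, and these worms get no subsequent heating or embedding.

How do the two sources compare? Bound conjugate supplies at most a few enzyme molecules per accessible epitope, while the native enzyme is already abundant on the same surface. If native enzyme and target were similarly plentiful and, as a rough illustration, only a tenth of the activity survived, the background would be a tenth of the signal. For a target a hundred times scarcer, it would be ten times the signal. The small substrates also reach tegumental enzyme that antibodies cannot. At roughly tens to hundreds of turnovers per second, each enzyme can process tens of thousands of molecules or more in 30 minutes, so modest residual activity can use up much of a four-point scale.

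Would the isotype control rescue this? It would reveal the colour, but subtracting ordinal scores cannot recover signal once both worms are dark. Native activity also varies with region and sex, so it could produce a convincing, reproducible pattern, such as strong staining of the male dorsal surface.

I therefore expect the scores to overstate accessible antigen and substantially reflect the worm's own phosphatase, with similar staining across all four antibodies and the isotype control. The student should first put fixed worms into substrate alone, since fixation time will affect the severity. Levamisole cannot be assumed to block the parasite enzyme fully. I would switch to a fluorescent secondary with an autofluorescence control, or to peroxidase with a verified quench, before interpreting regional differences.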